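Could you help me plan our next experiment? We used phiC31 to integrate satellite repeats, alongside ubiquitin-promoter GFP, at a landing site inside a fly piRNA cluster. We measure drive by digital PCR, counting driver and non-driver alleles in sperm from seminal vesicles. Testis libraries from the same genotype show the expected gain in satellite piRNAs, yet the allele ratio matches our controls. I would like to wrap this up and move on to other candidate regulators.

Delete the GFP cassette, promoter included, and repeat the assay before dropping this candidate. A strong promoter inside a cluster can hide an insert's effect even while its small RNAs accumulate, possibly by changing how transcripts are made or routed. Digital PCR would then give you a precise measurement of a misleading allele.

If loxP sites flank GFP, cross in Cre, recover nonfluorescent lines, and cross Cre away. Otherwise, edit the cassette out or rebuild. Check by PCR that GFP is gone and the repeats survive. Then measure sperm ratios and testis small RNAs for parental, GFP-bearing and GFP-free chromosomes in a shared background, basing your decision on the last.

Separately, boost the RNAs from the endogenous satellite. Removing Kipferl is an option, but its effect in testes is unsettled, so first demonstrate a small RNA increase in replicate testis libraries from your assay genotype. It also affects other repeats, making it supporting evidence only.

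If drive shifts only after deletion and the endogenous boost agrees, GFP probably masked the effect. Such interference is known from just one construct, so your cassette may prove harmless.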